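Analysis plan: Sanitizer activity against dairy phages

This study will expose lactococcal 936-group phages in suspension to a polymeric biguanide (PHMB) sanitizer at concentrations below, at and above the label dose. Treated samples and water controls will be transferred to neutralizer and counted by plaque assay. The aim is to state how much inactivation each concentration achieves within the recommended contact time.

Erratic counts are expected, making any single plate unreliable. We will calculate separate titers for consecutive tenfold dilutions at 2, 10, 20 and 30 minutes. We will also spike neutralized sanitizer and water equally with phage, and repeat with better neutralization if the sanitizer returns clearly fewer plaques.

Once recovery matches, concentrations whose titers rebound or conflict beyond control scatter will receive only a minimum survival figure, the highest well-supported titer from the recommended time onward. For the rest, we will report log₁₀(control titer ÷ treated titer) as a reduction in plaque-forming units.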